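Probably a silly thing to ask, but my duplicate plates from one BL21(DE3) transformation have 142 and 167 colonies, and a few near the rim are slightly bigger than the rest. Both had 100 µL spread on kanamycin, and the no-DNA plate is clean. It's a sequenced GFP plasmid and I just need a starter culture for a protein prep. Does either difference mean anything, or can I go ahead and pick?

Go ahead and pick, as neither difference suggests a problem.

- Counts of around 150 vary by about 12 from chance alone, so 142 and 167 agree well, even before allowing for pipetting and spreading.
- Colonies near the rim often grow bigger because they have fewer neighbours competing for nutrients. Your clean no-DNA plate shows that the kanamycin is working.

Put a well-isolated, typical colony into 5 to 10 mL of LB with 50 µg/mL kanamycin, grow it overnight at 30 to 37°C and dilute 1:100 for the prep. If expression is T7 or lac controlled, 0.5% glucose in the starter helps limit leaky expression. Save a glycerol stock before inducing, and keep the plate at 4°C in case you need another colony that week.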